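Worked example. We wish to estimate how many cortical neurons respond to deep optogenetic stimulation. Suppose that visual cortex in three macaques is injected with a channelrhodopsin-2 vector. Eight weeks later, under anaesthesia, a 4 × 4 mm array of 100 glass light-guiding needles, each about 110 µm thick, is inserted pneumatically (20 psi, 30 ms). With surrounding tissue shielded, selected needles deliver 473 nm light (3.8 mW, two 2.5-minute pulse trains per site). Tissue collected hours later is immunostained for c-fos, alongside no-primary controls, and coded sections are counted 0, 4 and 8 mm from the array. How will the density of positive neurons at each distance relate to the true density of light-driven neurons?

Let's start with what c-fos responds to. It reports sustained activity and calcium entry from any cause, with protein appearing over an hour or two. So we should ask what we would see if the light did nothing.

We have just fired 100 needles into cortex. That injures cells, releases potassium and glutamate, and can readily trigger spreading depolarisation, a powerful inducer of c-fos. Such a wave travels a few millimetres per minute, and injury discharges can also drive connected cortex, so neither 4 nor 8 mm is safely out of reach. Anaesthesia may limit this but does not reliably prevent it. Would the contribution be large enough to matter? Only selected needles deliver light, for five minutes per site, whereas every needle causes injury, so it could easily match or exceed our signal. Shielding only blocks stray light, and no-primary controls only test the staining.

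We could also miss neurons that fire too weakly to express c-fos. That pushes the count down, but we have no reason to expect the errors to cancel.

We should therefore expect positive density to overestimate light-driven density, with the largest absolute excess at the array and probably a declining excess at 4 and 8 mm, where it could still account for most labelled cells. Even a convincing gradient could appear without any optogenetic response. To estimate the light's contribution, we need matched opsin-expressing cortex with insertion but no light, ideally in a separate hemisphere, subtracted at each distance. Waiting for insertion-induced c-fos to subside before stimulating would also help.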